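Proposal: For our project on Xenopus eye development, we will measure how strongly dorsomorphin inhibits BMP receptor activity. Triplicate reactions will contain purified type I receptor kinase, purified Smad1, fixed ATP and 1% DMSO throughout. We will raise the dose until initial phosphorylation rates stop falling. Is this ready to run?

Review: Solvent effects are the usual objection, but DMSO is matched. Dosing to a plateau can misassign effects when a blocker reaches a second contributor to the readout. Liposomes meant to kill abdominal macrophages, for instance, also kill those in the liver.

In frog caps, truncated type II BMP receptor can likewise suppress Activin/Nodal–Smad2 before fully blocking BMP, favoring retina. Reports vary, so cap experiments need both phospho-Smads checked, with Smad2 limiting the dose and no guarantee of a selective one. Retinal protocols elsewhere need testing with and without Activin/Nodal inhibition, as sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.

All of that requires a second pathway. Your tubes hold one kinase and its substrate, with no Activin receptor or Smad2. Run the series as written.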